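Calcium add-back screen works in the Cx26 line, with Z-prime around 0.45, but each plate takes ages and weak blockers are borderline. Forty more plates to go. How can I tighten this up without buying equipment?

I'd fix timing first, since unequal time in low calcium often adds scatter. Stagger the buffer exchange to match the read order, and add calcium as an equal volume of prewarmed 2x solution with a multichannel or existing injector.

For speed, reanalyse your existing plates with progressively shorter windows, normalising each well to its own baseline, and keep the shortest that preserves Z-prime. Prepare the next plate while one reads.

A Z-prime of 0.45 is workable, so screen once with a lenient cutoff, then retest borderline wells in triplicate at several concentrations. Spread at least eight of each control across every plate to expose drift. Trial the changes on one plate containing a known weak blocker, including a shorter opening period, since a submaximal response can reveal partial inhibition better. Compare starting calcium levels around 60 µM too, since in keratinocytes going too low can abolish a delayed wave that supplies most of the signal.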